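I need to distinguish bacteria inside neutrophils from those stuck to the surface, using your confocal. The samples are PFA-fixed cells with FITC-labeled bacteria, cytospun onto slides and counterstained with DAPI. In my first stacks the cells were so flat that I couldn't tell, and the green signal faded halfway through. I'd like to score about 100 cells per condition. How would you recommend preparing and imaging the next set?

Stain the outside bacteria a second color and skip the cytospin, which flattens cells. Let neutrophils settle on poly-L-lysine-coated #1.5 coverslips, then fix in 4% PFA for 15 minutes.

Without permeabilizing, block Fc receptors and add an antibacterial or anti-FITC antibody with a far-red label. Outside bacteria will be far-red positive, and inside ones green only. A sample kept on ice should show nearly all outside.

Add DAPI and use a nonhardening antifade with a spacer. If FITC still fades, switch to Alexa Fluor 488 and the antibacterial antibody.

Start with a 63x oil objective, one Airy unit, 0.5 µm steps, low laser power and minimal averaging. Find fields using DAPI to spare the green, and score your 100 cells blind across ten or more fields.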